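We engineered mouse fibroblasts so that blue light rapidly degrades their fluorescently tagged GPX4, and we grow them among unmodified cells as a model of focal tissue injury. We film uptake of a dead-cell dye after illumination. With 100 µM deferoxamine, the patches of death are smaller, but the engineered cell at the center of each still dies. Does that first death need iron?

**Likely cause:** Deferoxamine enters cells poorly. It can stop spread by binding external iron while leaving the central cell's internal supply available. Hours of preincubation are not a dependable fix.

**Remedy:** Repeat with membrane-permeable 2,2′-bipyridyl. Dilute a 100 mM DMSO stock 1:1000 to give 100 µM, and use 0.1% DMSO as the control. Try adding it 30–60 minutes before illumination, and leave it in. Mark the engineered cells beforehand, because their tag will disappear. Plot percent death over time separately for them and their neighbors, then compare areas under the curves. Protection of the central cells supports iron dependence even though deferoxamine failed.

**Verification:** Bipyridyl binds other metals too, so check that 3–5 µM ferrostatin-1, given before light, also protects. Confirm that GPX4 still degrades under chelation, and illuminate a construct lacking the degron to measure light damage. If bipyridyl harms cells in darkness, reduce the dose or recording time.

**Caution:** Evidence is limited and varies between laboratories, so compare both chelators directly in your fibroblasts.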